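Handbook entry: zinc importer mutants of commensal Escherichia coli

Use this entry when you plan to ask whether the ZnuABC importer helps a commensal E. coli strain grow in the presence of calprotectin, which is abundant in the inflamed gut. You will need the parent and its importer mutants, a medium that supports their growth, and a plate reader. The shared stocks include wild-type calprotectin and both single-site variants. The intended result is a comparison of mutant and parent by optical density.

Most people would reach first for the zinc-only variant, expecting a cleaner test of a zinc importer. However, disabling the multi-metal site also leaves manganese and ferrous iron available. In Staphylococcus aureus Newman, an adcA importer mutant grows worse than its parent with this variant while showing no detectable defect with wild-type protein, which has two zinc-binding sites. That is known at 480 µg/ml in a tryptic soy broth and buffer medium. Whether E. coli shows a similar discrepancy is not established, so proceed as follows.

1. Make wild-type calprotectin the main reagent. This choice matters most, because the conclusion is meant to describe the native protein.

2. Grow parent and mutant across a dose series, including wells without protein. The series shows the importer's contribution at different levels of restriction and locates a partly inhibitory dose for your strain and medium.

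3. Include a mutant lacking both ZnuABC and the second importer, ZupT. One route can cover for another, so normal growth of a single mutant leaves a backup role open. Keep the single mutants too, since in some species losing the direct importer alone impairs growth with calprotectin.

4. Divide each optical density by that strain's value without protein, and then divide the mutant's result by the parent's. This separates sensitivity to calprotectin from differences in ordinary growth.

5. Before substituting a variant, test it beside wild-type protein at one equal, partly inhibitory dose, using both parent and mutant. If the ratio from step 4 differs between proteins, the reagent is influencing the conclusion.

6. Report each variant under its own name. Variants are useful for asking which withheld metal matters, but each presents the cells with a different set of available metals.

7. When writing up, attribute a defect seen with the zinc-only protein to that variant. Reserve the words "sensitive to calprotectin" for defects measured with wild-type protein.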